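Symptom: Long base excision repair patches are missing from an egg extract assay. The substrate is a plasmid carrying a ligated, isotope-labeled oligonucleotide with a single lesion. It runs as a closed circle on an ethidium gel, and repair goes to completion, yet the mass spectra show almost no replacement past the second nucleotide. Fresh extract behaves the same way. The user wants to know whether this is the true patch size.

Likely cause: Circles sealed in vitro are relaxed. In Xenopus egg extract, this can conceal long patches that would be the majority on supercoiled DNA. Ethidium gels verify closure but barely distinguish the two forms.

Remedy: Incubate half of the exonuclease-cleaned substrate with gyrase and ATP at 37°C for roughly three hours, and carry the remainder through without enzyme. Phenol-extract and precipitate each. On an intercalator-free gel, the treated DNA should run faster. Assay both in the same extract, then divide each product's peak height by the sum for all repair products. Score complete label loss as a minimum length.

Other checks: Do not pre-incise the lesion, since that favors single-nucleotide patches. Test a less GC-rich downstream flank and a second extract concentration. Use a separate upstream-labeled substrate to catch 5′ excision, which downstream labels miss.

Interpretation: State topology, sequence and extract concentration with every distribution. The effect has little independent confirmation and appears modest in human whole-cell extract, so compare both forms in each new system.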